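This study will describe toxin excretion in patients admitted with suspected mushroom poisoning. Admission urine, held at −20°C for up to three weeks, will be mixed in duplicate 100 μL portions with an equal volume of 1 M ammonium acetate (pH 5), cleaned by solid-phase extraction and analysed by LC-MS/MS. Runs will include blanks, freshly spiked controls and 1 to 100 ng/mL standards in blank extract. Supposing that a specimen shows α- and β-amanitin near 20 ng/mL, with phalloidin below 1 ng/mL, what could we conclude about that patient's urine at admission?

Solid-phase extraction removes salts and much of the urinary background, and LC-MS/MS identifies each toxin by its retention time and fragment ions. Standards in blank extract allow for typical ion suppression, while the spiked controls show whether extraction recovers the toxins adequately. A reading of 20 ng/mL lies comfortably within the calibrated range.

Fresh controls do not experience storage, so could phalloidin have disappeared in the freezer? To fall from a level like that of the amanitins to below 1 ng/mL, about 95% would have to break down within three weeks at −20°C. These toxins are rigid bicyclic peptides that withstand cooking and resist proteases, and freezing slows their chemistry further. Such a loss is implausible, and a modest one would not alter the interpretation. Little urinary phalloidin is also what we would expect, because it is poorly absorbed from the gut and what does enter is largely taken up by the liver, whereas absorbed amanitins are readily excreted by the kidneys.

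With acceptable blanks and controls, we could conclude that the admission urine contained roughly 20 ng/mL each of α- and β-amanitin, and that phalloidin was absent or below about 1 ng/mL. The patient was excreting amatoxins, which supports ingestion of an amatoxin-containing mushroom, whether or not that mushroom also contained phalloidin.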